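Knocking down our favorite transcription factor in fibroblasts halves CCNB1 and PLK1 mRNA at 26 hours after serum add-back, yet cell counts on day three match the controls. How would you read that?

Most likely the knockdown cells reach G2/M a little later or less synchronously, then catch up. CCNB1 and PLK1 rise steeply around that time after serum add-back, so a delay of a few hours could halve both while barely affecting day three counts. I wouldn't yet call them direct targets.

These are the readings I'd consider, in order:

1. The cells are delayed, or fewer enter the first cycle. A delay shifts both EdU incorporation and the mRNA peak later, whereas reduced entry lowers the cumulative EdU fraction.

2. The counts are hiding a real defect. Controls may have reached confluence, or a transient knockdown may have faded, especially if you transfected before starvation. Seed sparsely, count daily and check the protein on day three.

3. The factor really does support mitotic gene expression, but half the mRNA is enough to divide. You'd then see normal cell cycle timing with lower expression in cells at the same stage.

The quickest discriminator is EdU and DNA content flow at 26 hours, with phospho-H3 if possible. Fewer late S and G2/M cells would favor the first reading, while matching profiles would point toward the third.

For the next full experiment, I'd sample every four hours from 12 to 36 hours, giving a 30-minute pulse of 10 µM EdU before each harvest and taking RNA from parallel wells. Two sets stimulated 12 hours apart will spare you the night. Keep one extra well per condition in 1 µM EdU throughout to measure total entry. Include CCNE2 and CCNA2 in the qPCR, because a late CCNE2 rise places the problem at or before G1/S.

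If timing is normal and the peak stays low, compare sorted G2 cells and check cyclin B1 and PLK1 protein. Confirm either outcome with a second knockdown reagent or a rescue before investing in CUT&RUN. If asynchronously growing cells show no effect, the factor may matter mainly for leaving quiescence.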